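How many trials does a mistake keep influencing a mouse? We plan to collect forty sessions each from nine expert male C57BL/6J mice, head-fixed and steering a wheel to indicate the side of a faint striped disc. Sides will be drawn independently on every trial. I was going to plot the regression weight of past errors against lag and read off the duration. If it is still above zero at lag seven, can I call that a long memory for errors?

No. Pooled data from this task show errors being repeated about as strongly at lag seven as at lag one, and the safest reading is side bias. The likely source is periods when the mouse disregards the disc and sticks to one direction. Once trials are divided by engagement, the repetition appears in disengaged trials, while engaged ones lean toward switching.

Start with your planned curve. Code right as +1 and left as −1. Let win_k hold the choice from k trials earlier if it earned reward, and err_k hold it if it was wrong, with zeros otherwise. Never cross a session boundary. Fit each animal over seven lags:

logit P(right) = bias + contrast terms + Σ(a_k·win_k + b_k·err_k).

A negative b_k is a tendency to switch. Look for a positive plateau, and for repetition increasing along strings of errors. Adding session intercepts cannot absorb episodes that come and go within a session.

Next, assign states. You can use a GLM-HMM, a hidden Markov model whose states each have their own logistic choice function. Supply only stimulus and bias, and fit from multiple starting points. Try two states first, then compare one through four on sessions withheld from fitting. Engaged states are those with steep psychometric curves, and error weights must play no part in that label. Take trials with posterior probability above 0.8, and see whether neighbouring thresholds change the answer.

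Now redo the regression per state. Sort the history trials by state as well as the predicted trial, and do not close up gaps, so lag three still means three real trials ago. Expect wide intervals, because engaged errors amount to roughly one trial in seven.

Finally, generate mice that change state but have no history dependence, and put them through every step. Any switching they show comes from the analysis.

Plot the pooled and per-state curves together, and report engaged switching only at lags where it is stronger than in those artificial mice.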